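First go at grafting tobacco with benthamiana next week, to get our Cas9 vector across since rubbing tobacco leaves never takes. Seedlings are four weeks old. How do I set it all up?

I'd cleft graft benthamiana scions onto tobacco rootstocks, then inoculate the benthamiana once they have healed. Assuming your vector is viral, it should then move down through the union. With eggplant mottled dwarf virus (EMDV), tobacco tends to edit much better as the rootstock, probably because it gets more thoroughly infected. For another virus, graft half each way and compare editing.

- Wait until the plants are six to eight weeks old, with matching stems, and use next week for practice. Set up 15 to 20 grafts, watering the day before.
- Behead the tobacco with a clean razor blade, keeping several good leaves and their buds, and split the stem 1 cm down.
- Cut a 2 to 3 cm benthamiana tip, remove all but the smallest leaves, and shape the base into a wedge.
- Insert it immediately, line up at least one edge, and secure it with a clip or Parafilm.
- Keep the grafts under a misted dome in dim light at about 24°C for a week, then vent gradually over three days.
- Once the scions are growing, rub fresh infected sap onto two scion leaves and rinse, leaving two grafts as controls.

Keep the tobacco side shoots, as they supply your harvest. Test their young leaves by RT-PCR from about four weeks after inoculation, check positives for edits a week later, and regenerate from the best leaves.

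If the scions infect poorly, you could try inoculating young benthamiana first and grafting their tips at the first systemic symptoms. Sowing a backup tray now will save you weeks.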